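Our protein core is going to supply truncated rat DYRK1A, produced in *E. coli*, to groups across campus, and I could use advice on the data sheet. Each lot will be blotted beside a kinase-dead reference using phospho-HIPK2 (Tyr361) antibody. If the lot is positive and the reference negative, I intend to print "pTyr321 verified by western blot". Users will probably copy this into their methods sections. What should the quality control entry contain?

Leave "pTyr321 verified" out, because your release test cannot verify it. Although DYRK1A does autophosphorylate Tyr321, this antibody also recognizes the bacterially produced Y321F mutant, which has no phosphate there. A negative kinase-dead reference gives no warning, since that protein is missing all of its autophosphorylation. How much of a lot's band comes from Tyr321 therefore remains uncertain.

To qualify any antibody for a residue claim, blot equal quantities of wild-type, kinase-dead and Y321F protein from your own production system together. Y321F must drop to the kinase-dead background while still autophosphorylating at other positions. Expect your present antibody to fail that test.

It is still useful for showing that a lot folded into an active form during production. Avoid presenting that as current activity, because phosphotyrosine stays on protein that later misfolds in storage.

Keep the two-lane release test, list the antibody's catalog number and dilution, and print: "Tyrosine autophosphorylation detected by immunoblot with phospho-HIPK2 (Tyr361) antibody. No band detected in the kinase-dead reference."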